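This method is for inferring when a protein enters the axoneme by comparing old and new flagella in dividing trypanosomatids. Relying on a C-terminal tag alone, even at the endogenous locus, can hide late incorporation. In procyclic Trypanosoma brucei, components of ponticuli, bridges inside the doublet microtubules of mature flagella, favour the old flagellum when tagged N-terminally with mNeonGreen. C-terminal tagging disrupts this enrichment.

The cause is uncertain. Standard C-terminal tagging replaces the 3′ untranslated region (UTR), a major regulator of trypanosomatid expression, which might change when or how much protein is made. Alternatively, the tag might disturb interactions that delay incorporation. The fusion could also enter growing flagella without assembling, while the structure itself still forms late.

Tag each terminus in separate lines, retaining the native 3′ UTR in the N-terminal line. Use the same fast-maturing fluorophore, mNeonGreen or mScarlet-I, for both. In procyclic T. brucei, the slower original mScarlet can leave an early protein undetectable in most very early new flagella, making it look late. Agreement between termini does not exclude this error.

Image cells with two kinetoplasts and one nucleus. In procyclic T. brucei, the new flagellum is posterior. One way to compare constructs is to plot each cell's new-to-old ratio of background-subtracted intensity per unit length against new flagellum length. Ratios near one with both tags support entry into the flagellum while it grows, whereas old-flagellum enrichment supports late addition once slow maturation is excluded.

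An N-terminal fusion can also perturb timing, so resolve disagreements in untagged cells, using an antibody or electron microscopy of the structure. To separate regulatory effects from tag interference, make a C-terminal fusion that retains the native 3′ UTR.

The C-terminal effect is known for two related subunits of one complex in procyclic T. brucei, and it is not universal. In Leishmania mexicana promastigotes, the ortholog of one keeps its preference for mature flagella when tagged C-terminally. For unrelated proteins, other life stages or other tags, compare both termini anyway when this is cheap. Before making costly new lines, check existing images, such as the TrypTag collection for procyclic T. brucei.

A single fusion is usually adequate when you need only the protein's location, but report any timing it shows as that fusion's behaviour. For claims about native timing, default to comparing both termini with the same fast-maturing fluorophore, and use a tag-free method when they disagree.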